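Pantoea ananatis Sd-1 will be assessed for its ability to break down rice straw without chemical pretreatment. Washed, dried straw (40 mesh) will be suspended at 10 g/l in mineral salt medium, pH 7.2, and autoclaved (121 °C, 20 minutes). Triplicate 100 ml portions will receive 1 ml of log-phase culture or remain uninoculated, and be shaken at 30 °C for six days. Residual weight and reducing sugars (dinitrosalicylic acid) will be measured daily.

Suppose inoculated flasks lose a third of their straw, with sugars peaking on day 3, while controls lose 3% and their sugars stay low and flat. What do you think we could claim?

Let's put the two flasks side by side. Each starts with 1 g of straw, and one loses about 330 mg while the other loses 30 mg. Could autoclaving have done the work? Both were autoclaved, so heat-driven solubilisation and six days of leaching are already in that 30 mg, and the control sugars stay low. What wouldn't cancel is heat making the straw easier for bacteria to attack. But 20 minutes at 121 °C near neutral pH is mild, since effective hydrothermal pretreatment typically needs roughly 160–200 °C. We'd expect only a small helping hand.

What else differs? The inoculum brings some broth, but 1 ml holds at most a few tens of milligrams of nutrients, and any carried-over sugar would be highest at the start. A day 3 peak instead fits polysaccharide hydrolysis first outpacing consumption and then falling behind it.

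Does the weighing treat both flasks equally? Bacteria stuck to the residue add weight, making us underestimate degradation. Loosened fine particles could escape recovery and push the other way, but these would themselves reflect bacterial attack and are unlikely to account for 300 mg.

So we can claim that Sd-1 breaks down autoclaved, chemically untreated rice straw, removing about 30% of its dry weight beyond the control in six days and releasing reducing sugars along the way. We should describe the straw as milled, washed and autoclaved, and treat the sugar curve as release minus consumption. Saying which polymers were degraded, particularly lignin, would take compositional analysis.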